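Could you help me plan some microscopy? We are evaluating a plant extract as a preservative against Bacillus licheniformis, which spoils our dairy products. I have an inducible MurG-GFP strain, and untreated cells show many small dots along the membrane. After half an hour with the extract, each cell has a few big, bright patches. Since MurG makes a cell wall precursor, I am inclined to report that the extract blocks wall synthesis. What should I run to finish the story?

The most useful thing you can do is look between the patches, because large foci alone do not demonstrate wall inhibition. In Bacillus subtilis, depolarization produces them too. MurG apparently binds without the membrane potential and follows fluid membrane domains. Depolarization clusters MreB, which is thought to gather some of those domains into patches while sparing others.

These patterns are qualitative and rest on one drug per class in B. subtilis, so first verify them in your species.

1. Titrate the extract, valinomycin, vancomycin and nisin to slow exponential growth by 50–70% without lysis. Start valinomycin near 10 µg/mL with 300 mM KCl, since it needs high potassium. Include matching medium and solvent controls.
2. Grow cells in rich medium at 30°C and treat near an OD600 of 0.3, because the native pattern changes with growth phase. Image at 10 and 30 minutes, and discard cells that have lost phase density.
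3. Score large foci, small foci and cytosolic fluorescence separately. If your species behaves like B. subtilis, all three references will give large foci. Valinomycin will leave small ones beside them, though fewer with time. Vancomycin will abolish the small ones, and nisin will also displace MurG into the cytosol. See which reference your extract resembles.
4. Stain with DiIC12, which marks fluid domains and should show similar clustering.
5. Test depolarization with both DiSC3(5) and a GFP-MinD strain. Extract components could interfere with the dye, while MinD also responds to some drugs that do not depolarize.
6. In a GFP-MreB strain, overlay two images taken 30 seconds apart. Complete overlap indicates arrested wall synthesis. Judge only unclustered, membrane-bound MreB, since membrane-active compounds can create static clusters.

Base your report on steps 5 and 6. If small foci survive, the potential falls and MreB keeps moving, the evidence points to depolarization with wall synthesis continuing.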